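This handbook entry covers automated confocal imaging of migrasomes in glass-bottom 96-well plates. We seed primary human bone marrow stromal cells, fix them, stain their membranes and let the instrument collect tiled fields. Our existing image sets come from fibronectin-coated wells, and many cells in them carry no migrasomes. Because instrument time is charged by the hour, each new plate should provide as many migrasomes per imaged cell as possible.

Most people would add more fibronectin, since crawling cells leave migrasomes behind them. That is unlikely to help much. These cells also make migrasomes while stationary, as their edges retract, so a good surface for migration need not give the highest yield.

1. Coat with poly-L-lysine at 5 µg/cm². It tends to give more migrasomes per cell than fibronectin, collagen IV or laminins, probably by anchoring fibres more firmly.
2. Multiply 5 by the wetted area in cm² and divide by the volume in mL, because the dose is set per area. A 0.32 cm² well receiving 0.05 mL needs 32 µg/mL.
3. Seed sparsely, so that each fibre network has one owner.
4. Fix at about 24 hours, because migrasomes can detach with longer culture.
5. Stain with fluorescent wheat germ agglutinin and tile around entire cells, because fibres can extend on every side.
6. Include fibronectin wells at 5 µg/cm² in three independent runs, because evidence for the ranking is limited. Compare median counts from over 50 cells per coating in each run.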